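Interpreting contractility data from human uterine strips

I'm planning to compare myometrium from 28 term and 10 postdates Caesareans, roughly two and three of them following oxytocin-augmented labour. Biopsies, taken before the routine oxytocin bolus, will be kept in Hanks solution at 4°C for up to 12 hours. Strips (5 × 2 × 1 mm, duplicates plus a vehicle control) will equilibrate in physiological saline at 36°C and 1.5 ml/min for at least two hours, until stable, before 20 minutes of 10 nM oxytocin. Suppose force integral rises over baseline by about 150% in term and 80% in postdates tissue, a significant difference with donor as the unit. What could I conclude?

You could conclude that postdates myometrium shows a smaller proportional response to 10 nM oxytocin in vitro than term myometrium.

Oxytocin given in labour can desensitise its receptors, and about 30% of your postdates donors would have received it, against 7% at term. However, those few donors cannot account for a gap this large. Even if all five gave no response at all, the remaining donors would average roughly 161% at term and 114% postdates, leaving two thirds of the difference. If their responses were merely halved, the figures would be about 156% and 94%. Marking those donors on your plot and reporting the estimate without them will show this easily.

Sampling before the bolus avoids that exposure, storage and equilibration are common to both groups, and vehicle strips account for drift. Report baseline force integrals alongside the percentages and confidence interval. The result would be consistent with reduced oxytocin responsiveness contributing to prolonged pregnancy, although it would not establish cause or separate lower potency from a lower maximal response.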